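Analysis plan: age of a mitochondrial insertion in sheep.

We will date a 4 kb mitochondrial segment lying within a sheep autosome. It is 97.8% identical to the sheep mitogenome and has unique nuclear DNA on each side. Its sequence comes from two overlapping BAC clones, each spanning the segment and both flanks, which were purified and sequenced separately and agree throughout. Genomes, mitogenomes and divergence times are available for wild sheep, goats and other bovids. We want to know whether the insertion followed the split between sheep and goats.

The sequence will be dated as it stands. High identity needs separate verification when it comes from a whole-genome assembly, where abundant mitochondrial reads may have replaced the bases of an older nuclear copy. Each BAC carries one cloned nuclear region and was sequenced alone, so no pool of sheep mitochondrial reads contributed to its consensus. No rebuilding is required.

1. We will locate the flanks in several genomes of domestic sheep, wild sheep and goats. A site will count as empty only if the flanks join without the insertion. Gaps will be scored as missing data.

2. We will bracket the age from that distribution. The insertion predates the split of species that share it, and clean empty sites suggest an origin after those lineages separated. Using several genomes limits errors from introgression or misassembly.

3. We will align the BAC sequence to a sheep mitogenome concatenated twice, so that a match across the origin stays intact. We will retain alignments longer than 150 bp and remove the control region.

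4. We will reconstruct the ancestral mitogenome of the sheep and goat clade and list the aligned sites where modern sheep differ from it. With f as the fraction at which the insertion carries the modern base, and T as the ancestor's age, the estimate will be (1 − f) × T. This suits insertions above 80% identity and younger than about 10 million years.

5. Should the distribution indicate a greater age, we will use K/(Vmt + Vnuc). K is the Kimura distance to sheep mtDNA, and Vnuc is 2.2 × 10⁻⁹ per site per year. Vmt is the same segment's mitochondrial distance divided by twice the divergence time, averaged over species pairs.

6. We will check the estimate against the bracket and the insertion's placement in a bovid mitochondrial tree. Because point estimates often miss their brackets, we will report a range. Grouping with sheep mitogenomes, together with empty sites in goats, will support an origin after the split.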